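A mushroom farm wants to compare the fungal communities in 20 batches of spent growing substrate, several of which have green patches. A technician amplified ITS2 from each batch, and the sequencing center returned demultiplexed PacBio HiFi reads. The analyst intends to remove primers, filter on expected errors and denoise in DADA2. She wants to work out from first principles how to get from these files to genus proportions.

Suppose genus g contributes n(g) reads, of which a fraction s(g) survives processing. Its reported share is n(g)s(g) divided by the sum of that product over all genera. Processing preserves the proportions when survival is about equal across genera.

With paired Illumina ITS2 reads, that condition can fail badly. Quality can collapse partway through the reads of certain taxa, and the poor tails defeat filtering or merging. Cutting each read with a sliding quality window before filtering can then restore them.

These reads, however, are HiFi. Each is a consensus of repeated passes around one circularized molecule and covers the whole amplicon. There is no tail of failing sequencing cycles and no mate to merge. Window trimming would only risk shortening complete sequences, so the analyst's usual workflow is right.

1. Molecules can be read in either direction, so run removePrimers with both primers and orient=TRUE. Inspect the resulting lengths and qualities.
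2. A base with quality Q has error probability 10^(-Q/10), and summing these probabilities gives a read's expected errors. Limit that sum using filterAndTrim with maxEE=2, maxN=0 and minLen=50. Keep truncLen=0, since ITS2 length differences are biological.
3. The remaining errors reflect the platform, so run learnErrors with errorEstimationFunction=PacBioErrfun, then dada with BAND_SIZE=32.
4. Each denoised sequence is already complete, so build the sequence table directly. Remove PCR chimeras and assign taxonomy against UNITE.
5. Divide each batch's final count by its raw count, and investigate unusually large losses.
6. Sum the counts by genus and divide by each batch's retained total.

The resulting proportions describe amplicons. They only approximate biomass, because extraction, amplification and ITS copy number differ among fungi. A mock community and cultures from the green patches provide the ordinary checks.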